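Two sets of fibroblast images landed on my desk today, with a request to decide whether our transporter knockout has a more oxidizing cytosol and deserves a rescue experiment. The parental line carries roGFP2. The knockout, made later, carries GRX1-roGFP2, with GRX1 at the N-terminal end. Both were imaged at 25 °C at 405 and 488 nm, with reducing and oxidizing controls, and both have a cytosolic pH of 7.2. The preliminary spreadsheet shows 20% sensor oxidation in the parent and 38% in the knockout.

What strikes me first is that genotype and construct changed together. Giving both sensors −280 mV would make the knockout look about 12 mV more oxidizing. I could defend that by saying glutaredoxin merely speeds equilibration, but fusing it on also modifies the sensor. The midpoints are about −278 mV for free roGFP2 and −290 mV for the fusion, so the fusion is more oxidized at the same potential. An offset cancels within one construct, but it will not cancel here.

Both sensors are suitable, with midpoints within about 30 mV of what I expect at pH 7.0. I will start by rechecking the spreadsheet from background-corrected 405/488 ratios, using OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Each line needs its own H₂O₂ and DTT endpoints and its own k, the oxidized-to-reduced intensity ratio at 488 nm.

Next comes E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7). If the percentages hold, the parent gives −278 − 17.8 − 11.8, and the knockout gives −290 − 6.3 − 11.8. Both come to about −308 mV. The whole apparent phenotype could belong to the sensor.

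That conclusion leans on a shift with little independent confirmation, so I want our own midpoints. I will equilibrate both purified proteins side by side for 2–3 hours in degassed pH 7.0 buffers of reduced and oxidized DTT, using −323 mV as the standard potential. After measuring fresh endpoints and k in vitro, I will fit E°′ with the same equation and keep any reproducible gap.

Neither cellular reading is close enough to the 10% or 90% limit to require an overlapping sensor. My reply will list both midpoints and the pH, and say that these data do not yet justify a rescue experiment. Putting one construct into both lines would settle the comparison most directly.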